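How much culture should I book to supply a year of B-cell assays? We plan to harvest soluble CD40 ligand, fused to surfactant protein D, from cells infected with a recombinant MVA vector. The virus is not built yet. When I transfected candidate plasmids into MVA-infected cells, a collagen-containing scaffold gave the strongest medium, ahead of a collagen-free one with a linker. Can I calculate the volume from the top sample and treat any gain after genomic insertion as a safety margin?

You cannot size the batch yet, because both the yield and the best construct may change. Insertion usually raises expression, but collagen-bearing surfactant protein D fusions can express poorly from the genome and fall behind designs they beat as plasmids. There is no general correction factor. Evidence is limited to one partner in Copenhagen vaccinia, so in MVA this is a plausible, untested risk.

Make both recombinants together. Using sequence-verified, titred stocks, run small replicate infections in your production cells with equal multiplicity and harvest time. Find the dilution factor at which each medium gives a fixed, unsaturated response, ideally the one your assays need. A reducing blot for the shared ligand will show whether weak medium simply contains less protein.

Keep the virus that consistently delivers more activity per millilitre, provided it grows like empty MVA in permissive cells. Then calculate harvest volume as total final assay volume divided by that virus's working dilution factor, and add an allowance for processing and storage losses.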